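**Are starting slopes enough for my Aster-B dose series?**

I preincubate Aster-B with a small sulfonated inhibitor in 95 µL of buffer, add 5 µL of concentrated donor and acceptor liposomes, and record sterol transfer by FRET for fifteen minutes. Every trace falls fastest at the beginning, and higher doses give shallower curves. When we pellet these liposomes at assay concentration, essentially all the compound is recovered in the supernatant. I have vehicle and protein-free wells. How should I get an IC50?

**Best answer**

Your compound stays in the supernatant, so the liposomes are not taking it out of solution. Ordinary initial-rate analysis is appropriate.

Preincubation causes trouble when an Aster domain is loaded with a steroid that can enter membranes. The steroid apparently leaves for the bilayers after mixing, and transfer speeds up after a pause, making the starting slope exaggerate inhibition. Your inhibitor has no such sink, and adding the liposomes dilutes it by only 5%. Curves that are steepest at the outset agree with that picture.

You can analyze the wells you already have as follows.

1. Put the traces on a common scale. Because you added liposomes last, divide by the starting signal of the matching protein-free wells.
2. Fit a straight line to the early, approximately linear part of each trace. Choose a window short enough that the vehicle curve has not noticeably bent.
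3. Subtract the slope of the protein-free well at the same dose. This removes spontaneous transfer and drift, leaving the rate v.
4. Calculate inhibition as 1 − v(compound)/v(vehicle). Both slopes are negative if you follow sensitized rhodamine emission, so their ratio is positive.
5. Plot inhibition against the logarithm of the final concentration and fit a sigmoidal curve. Let the upper plateau vary, since binding does not guarantee complete inhibition. Extend the dose range if that plateau is poorly defined.
6. Report the midpoint as a relative IC50, together with the maximum inhibition and the variation between independent repeats.
7. State the protein concentration, lipid concentration and mixing order, and keep them fixed for any compounds you compare with this one.

There is no need to repeat the series with the inhibitor added to the liposomes first.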